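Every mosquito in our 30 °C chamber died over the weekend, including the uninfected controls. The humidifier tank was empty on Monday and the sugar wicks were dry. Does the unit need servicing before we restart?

Probably not. An empty tank and dry wicks are enough to explain the deaths, since mosquitoes dehydrate quickly at 30 °C, and losing the controls fits that. The unit most likely just ran out of water.

Check the weekend log if there is one. Humidity falling while temperature held steady confirms it, whereas a temperature spike needs investigating before you restart. Refill the tank, look for leaks and a poor door seal, and check that the humidifier still works, since some are damaged by running dry. Then run the chamber empty for 24 to 48 hours with an independent logger. If it holds 30 °C and about 70 to 80% relative humidity, go ahead. Call for service only if it leaks, overheats or can't maintain humidity with a full tank.

Measure water use during that test and make sure the supply covers at least four days, adding a larger reservoir or automatic feed if necessary. Give each cage two bottle feeders of 10% sugar with the wicks reaching the bottom, plus a water source, as cotton pads dry quickly at this temperature. Make topping up a named person's Friday job, and add a remote humidity alarm if you can.

Before committing another infected batch, leave a cup of spare uninfected mosquitoes in there over one weekend.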